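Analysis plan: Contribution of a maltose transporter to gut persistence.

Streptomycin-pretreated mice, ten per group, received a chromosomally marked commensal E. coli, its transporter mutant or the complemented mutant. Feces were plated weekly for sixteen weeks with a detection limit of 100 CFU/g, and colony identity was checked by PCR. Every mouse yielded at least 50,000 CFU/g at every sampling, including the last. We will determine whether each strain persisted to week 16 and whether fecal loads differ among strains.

The fecal counts will be analyzed directly. Plating gut segments is needed to judge persistence when a strain becomes undetectable in feces, because it may still be carried internally. Here every mouse shed its confirmed strain far above the limit throughout, so persistence is established without necropsy.

We will report all three strains as persisting to week 16, plot log CFU/g over time, and compare final fecal loads using Kruskal–Wallis and Dunn's tests. Any defect and its rescue will be reported as differences in fecal load, with effect sizes.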